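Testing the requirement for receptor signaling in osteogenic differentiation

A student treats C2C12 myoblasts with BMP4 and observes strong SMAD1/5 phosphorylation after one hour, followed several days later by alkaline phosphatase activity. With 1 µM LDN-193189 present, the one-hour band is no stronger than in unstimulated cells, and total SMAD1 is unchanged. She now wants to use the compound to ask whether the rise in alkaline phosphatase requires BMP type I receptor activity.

The choice of inhibitor depends on the stimulating ligand. When TGF-β drives SMAD1/5 phosphorylation, LDN-193189 leaves part of the signal, possibly because inhibited ACVR1 still offers SMAD1/5 to active TGFBR1. Those experiments call for an additional 0.125–0.25 µM SB-431542. Here the ligand is BMP4, which signals through BMP type I receptors without needing TGFBR1. LDN-193189 alone is appropriate, and the blot can be read as showing an effective block.

The student should culture cells with and without BMP4, each with either inhibitor or matched vehicle. She should add the inhibitor before the ligand and renew both at medium changes. At the endpoint, she should normalize enzyme activity to total protein and check viability, since unhealthy cells can mimic failed differentiation.

The surviving fraction of the response is (BMP4 with inhibitor − unstimulated) / (BMP4 alone − unstimulated). A value near zero in healthy cultures supports a requirement for BMP type I receptor activity.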